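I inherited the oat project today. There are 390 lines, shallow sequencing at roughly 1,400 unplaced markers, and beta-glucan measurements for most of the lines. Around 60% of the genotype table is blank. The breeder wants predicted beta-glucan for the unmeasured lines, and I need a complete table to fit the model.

That 60% matters. With so many blanks, I expect dismal recovery of masked calls, perhaps a median marker R² around zero. Yet this is where multivariate imputation tends to beat means most for prediction. Means drag every line toward average, while weak guesses may collectively preserve kinship. So I'll build two tables without using phenotypes, one with means and one with random forest predictions from the other markers. I'll cross-validate ridge regression on both, reusing the same repeated splits, and keep whichever predicts beta-glucan better. Oats may show no benefit, and this will tell me.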